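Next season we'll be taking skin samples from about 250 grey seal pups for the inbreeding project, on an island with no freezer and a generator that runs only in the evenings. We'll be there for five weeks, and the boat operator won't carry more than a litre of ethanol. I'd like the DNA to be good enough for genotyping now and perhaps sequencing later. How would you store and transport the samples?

I'd use salt-saturated DMSO with EDTA (DESS), which is nonflammable and preserves skin DNA for months at ambient temperature, well enough for genotyping and short-read sequencing. It is 20% DMSO and 0.25 M EDTA, saturated with sodium chloride. Make a litre before leaving, bringing the EDTA to pH 8 with sodium hydroxide so that it dissolves, then adding the DMSO and salt.

Prefill about 550 O-ring screw-cap 2 ml tubes with 1.5 ml each, allowing for duplicates and spares. Immerse tissue immediately, in pieces no more than 3 to 4 mm thick, with at least five volumes of liquid, since overloading is the usual cause of failure. Wear gloves and use a clean punch for each pup. DMSO can lift ink, so use solvent-resistant labels.

Keep the tubes cool and dark, without relying on the generator. Bring the duplicates back in separate boxes, double-bagged with absorbent material, and freeze at minus 20°C, or minus 80°C for the long term. Send the boat operator the safety data sheets beforehand, and check marine mammal permits if crossing a border.

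Your litre of 95% ethanol would also cover one tube per pup plus a change after a day or two, making it a good alternative for the duplicates. If you might want long reads, trial both preservatives on spare tissue for five weeks and compare fragment lengths before you go.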